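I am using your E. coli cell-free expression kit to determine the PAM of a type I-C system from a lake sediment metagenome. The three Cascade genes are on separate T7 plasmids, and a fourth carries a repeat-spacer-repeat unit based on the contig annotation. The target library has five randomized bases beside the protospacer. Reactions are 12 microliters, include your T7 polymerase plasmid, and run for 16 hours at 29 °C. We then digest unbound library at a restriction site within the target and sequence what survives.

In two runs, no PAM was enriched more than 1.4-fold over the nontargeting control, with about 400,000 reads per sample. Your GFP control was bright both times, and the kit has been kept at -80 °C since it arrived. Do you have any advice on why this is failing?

My best bet is a reversed repeat, since annotations often misorient arrays and Cas5c cannot process the wrong strand. Compare yours with characterized I-C repeats, then test both orientations. Annotation may also clip repeats in short arrays, leaving your crRNA incomplete. If nearly all the contig's spacers share several bases at one end, restore those to your repeats first.

Next, if you codon-optimized cas8c, you may have removed the internal start for the small subunit Cas11c. Supply it on a separate plasmid in the same experiment.

Incomplete digestion could also hide enrichment. Check by qPCR that digestion removes nearly all of the nontargeting library, and add enzyme or time if needed. Sequence only once a targeting reaction shows extra protection.

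Finally, bright GFP only verifies T7 expression if its promoter is T7, so check that. If everything still fails, run a characterized I-C system alongside, check subunit solubility, and try 25 °C to help folding.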